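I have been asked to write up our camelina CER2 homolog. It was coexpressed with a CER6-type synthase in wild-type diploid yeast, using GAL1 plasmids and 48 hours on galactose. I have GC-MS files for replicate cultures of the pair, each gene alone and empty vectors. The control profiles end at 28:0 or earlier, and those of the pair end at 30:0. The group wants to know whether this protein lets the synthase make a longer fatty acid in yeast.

Do I need more cultures before I answer? I would if the pair had only made more of the existing products. A two-day galactose induction can conceal an elongation cycle, so I would then repeat with the GPD promoter on glucose for 72 hours before calling the effect purely quantitative.

But this pair already reaches 30:0, and no control does. The extension I was asked about is visible under the conditions we used, so I can read the experiment in the ordinary way.

I will match the retention time and spectrum to a 30:0 methyl ester standard, normalize to the internal standard and biomass, and check that the controls were loaded well enough to reveal a peak of that size. Then I will tabulate total amount and longest product separately for each replicate.

If those checks hold, I will write that the protein enables extension to 30 carbons with this synthase in yeast, giving the promoter, sugar, time and strain. I will make no claim about direct binding or the longest chain camelina itself can make.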